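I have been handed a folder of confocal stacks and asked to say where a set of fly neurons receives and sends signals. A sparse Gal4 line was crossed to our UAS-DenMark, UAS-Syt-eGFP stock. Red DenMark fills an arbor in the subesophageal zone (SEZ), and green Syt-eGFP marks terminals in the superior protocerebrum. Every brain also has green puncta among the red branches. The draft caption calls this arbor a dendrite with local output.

I can't keep that claim yet. This reporter can stain the SEZ green with unrelated drivers, apparently without Gal4. Sparseness and consistency don't help, since every fly carries the reporter. The evidence is only qualitative, so I'll test our stock by crossing it to flies lacking Gal4, then staining and imaging those progeny and experimental brains together, identically. I'll accept only puncta that follow the neurons' branches and clearly exceed that background. Meanwhile, my caption will suggest SEZ input and protocerebral output, mention the puncta, and explain why local output remains unproven.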